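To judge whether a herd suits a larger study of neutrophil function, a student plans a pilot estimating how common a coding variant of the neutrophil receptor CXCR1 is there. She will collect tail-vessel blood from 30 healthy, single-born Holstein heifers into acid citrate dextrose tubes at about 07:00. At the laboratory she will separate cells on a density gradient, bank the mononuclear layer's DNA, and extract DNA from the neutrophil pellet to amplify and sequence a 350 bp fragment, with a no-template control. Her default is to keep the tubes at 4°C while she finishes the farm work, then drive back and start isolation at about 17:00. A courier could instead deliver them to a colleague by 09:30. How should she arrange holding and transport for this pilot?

Ten hours is a long wait for neutrophils, so let's see what could happen to them and whether it reaches her result. In the cold tube they may change their surface receptors, lose responsiveness or begin to die. That would matter for a functional assay, but she is reading the CXCR1 coding sequence, which stays the same whatever the receptor does.

Could the DNA itself go? Citrate binds the divalent ions many nucleases need, the cold slows them further, and she only needs 350 bp intact. Ten hours should leave ample template.

The gradient is more interesting. Stored neutrophils can clump or become lighter, so some may end up in the mononuclear layer, and other cells may contaminate the pellet. But a millilitre of blood holds a few million neutrophils, or over ten micrograms of DNA, and her PCR needs tens of nanograms. She could lose nine tenths and hardly notice. Even if the variant affected which cells survived, each heifer would still give her own genotype, and the banked DNA is a fallback for a poor pellet.

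So mixing cell types matters only if they carry different genomes. In cattle that can happen, because twins often exchange blood stem cells before birth, but these heifers are single-born. An unnoticed twin lost early is possible, though earlier delivery would not remove its cells. Stray neutrophils likewise leave the banked DNA fit for genotyping.

That leaves contamination at the PCR, which her no-template control checks, and the imprecision of sampling only 60 alleles. Neither depends on when the tubes arrive, so I can't see the courier improving her estimate.

She should keep the tubes at 4°C, finish the farm work, drive them back cold and start isolation at 17:00 as planned.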